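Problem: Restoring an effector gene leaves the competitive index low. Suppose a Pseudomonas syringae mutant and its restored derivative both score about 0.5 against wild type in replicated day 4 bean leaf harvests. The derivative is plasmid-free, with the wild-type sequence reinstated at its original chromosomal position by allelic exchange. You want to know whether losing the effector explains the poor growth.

Take the result at face value. Rescue lags in bean competitions when a subtle effector mutant gets its gene back on a plasmid, possibly through altered dosage or expression, or through vector cost. This derivative has one normally regulated copy and no vector, so neither applies. If the deletion caused the defect, reversing it would restore growth by the same harvest. The persisting deficit points to a change elsewhere in the genome. Remake the knockout from fresh wild-type stock and assay it on day 4 as usual.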